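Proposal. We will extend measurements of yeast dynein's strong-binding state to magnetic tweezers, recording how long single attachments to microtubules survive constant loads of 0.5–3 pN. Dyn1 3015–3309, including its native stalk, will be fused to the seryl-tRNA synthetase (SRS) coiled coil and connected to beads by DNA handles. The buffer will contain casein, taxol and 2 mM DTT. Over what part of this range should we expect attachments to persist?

Review. The tether here does more than transmit force, because it continues a coiled coil that regulates the bond under test. Any extension that fixes the stagger of regulatory helices can decide the bond's strength before a load is applied.

With these boundaries, the stalk behaves as the weak 89:82 register, which detaches at around 0.7 pN. Detachment forces depend on how load is applied, so that figure won't transfer exactly to constant-force tweezers. Still, I suspect that attachments will be fleeting over most of the range, and their lifetimes would be wrongly assigned to the strong state.

To keep the native stalk, use 3019–3309, the 85:82 register. That change alone gives only about 1.1 pN, so also introduce K3077C and A3250C and form the disulfide, which brings it to 2–3 pN. Omit the DTT. If reductant is essential, graft 3097–3220 directly onto SRS's helices instead, though its roughly ninefold affinity gain over your construct cannot be converted into a force. Run the replacement beside 3015–3309 at identical loads, where it should hold on longer.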